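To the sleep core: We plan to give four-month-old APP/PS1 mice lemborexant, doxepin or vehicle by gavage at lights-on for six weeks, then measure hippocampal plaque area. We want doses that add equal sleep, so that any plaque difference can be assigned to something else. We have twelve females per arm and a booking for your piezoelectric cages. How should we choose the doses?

Your argument needs two treatments to be equal on a quantity that our cages only infer. When a score can be earned by a second route, a group that takes that route looks better than it is. A protein interaction predictor, for instance, can rank highly by naming proteins that bind themselves, which are easy guesses, while finding hardly any new partners.

Our cages award sleep for stillness and regular breathing, so the second route is probably lying awake under sedation. On limited evidence, they overstate sleep more under doxepin than under lemborexant. Your doxepin mice could sleep less for the same score, and a plaque benefit due to sleep would seem unrelated to it.

Equal piezo gains therefore can't establish equal duration. Use the cages to shortlist doses, then let us record EEG/EMG alongside piezo in a subset, under vehicle and both drugs given at lights-on, in balanced order with washouts. We'll compare the drugs directly on total and NREM sleep. Accept the match only if the confidence interval excludes differences that are substantial relative to the gain, and otherwise adjust the doses by EEG.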